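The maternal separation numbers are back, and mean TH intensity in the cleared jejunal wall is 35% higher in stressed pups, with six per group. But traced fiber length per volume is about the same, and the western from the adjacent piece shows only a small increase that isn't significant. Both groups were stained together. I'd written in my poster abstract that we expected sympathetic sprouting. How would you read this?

My best reading is more TH per existing fiber, with no evidence of sprouting. Sustained sympathetic activity can upregulate TH, and a western with six per group could easily miss a change this size, so the results needn't conflict.

I'd check these in order:

1. Confirm how many litters you have. Separation is usually applied to whole litters, so six pups from one or two dams could reflect a litter effect. Plot one value per pup, colored by litter.
2. Inspect each measured region as a 3D surface, blind to group. Bright bundles entering from the mesentery can raise the mean while adding little length, so trim them by their course and see whether the increase survives. Keep only wall with both plexuses intact, since outer muscle can peel off unnoticed with the myenteric plexus, though that should reduce fiber length too.
3. Rule out an optical difference. Staining together doesn't control for clearing or wall thickness, so measure background-subtracted TH within the traced fibers at matched depths and settings. If background is also 35% higher, suspect an artifact.
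4. Look for growth that tracing could miss. Extra axons within a bundle add brightness without adding traced length. Compare bundle widths, and analyze myenteric, submucosal and perivascular fibers separately.

If the increase holds, TH protein or mRNA in the celiac and superior mesenteric ganglia would test upregulation, ideally across several litters per group.

The abstract only stated an expectation, so the poster can say, "Maternal separation was associated with higher jejunal TH immunoreactivity without a detectable change in fiber length density." Show all three measurements with confidence intervals.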